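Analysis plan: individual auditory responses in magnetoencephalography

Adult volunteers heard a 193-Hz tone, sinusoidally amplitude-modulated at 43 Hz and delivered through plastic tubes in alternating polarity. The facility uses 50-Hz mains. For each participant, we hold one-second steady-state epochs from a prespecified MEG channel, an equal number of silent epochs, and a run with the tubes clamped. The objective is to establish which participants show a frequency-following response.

Test both 193 and 236 Hz, and classify a participant as responding if either passes. Modulation places sidebands at 150 and 236 Hz, and phase locking to a sideband is also frequency following. A healthy participant can have a measurable response there without one at the carrier, so testing 193 Hz alone risks an undercount. We exclude 150 Hz in advance because it is a mains harmonic.

We will subtract the two polarity averages and transform the full second without padding. Power at each target will be divided by the mean of 20 nearby bins, omitting mains harmonics and other response frequencies. A ratio above 4.05 passes, corresponding to F(2, 40) at 0.05/2. The 43-Hz envelope response will be analyzed separately.

Silent epochs and clamped runs will undergo identical scoring to assess false positives and leakage. Evidence for the added yield is thin and comes from EEG, so we will tabulate carrier and sideband-only detections separately. Participants passing neither test will be listed as "not detected" after a review of noise and epoch counts.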